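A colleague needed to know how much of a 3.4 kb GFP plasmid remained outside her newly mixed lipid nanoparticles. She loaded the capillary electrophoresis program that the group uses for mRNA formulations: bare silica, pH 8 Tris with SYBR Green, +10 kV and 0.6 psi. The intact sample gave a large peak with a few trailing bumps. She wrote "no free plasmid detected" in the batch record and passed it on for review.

This run cannot support that entry. Although the program resolves free mRNA, plasmid migrates with the stained particles, so even a poorly loaded batch could look fully encapsulated.

Repeat it with electroosmotic flow suppressed and the polarity reversed. Rinse a 50 µm capillary (40 cm long, 30 cm to the detector) for one minute with dynamic neutral coating instead of NaOH. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green. Inject stained sample at 1 psi for 10 seconds, then apply **−10 kV with 0.6 psi forward pressure**. Free DNA should arrive at about 2–3 minutes, ahead of particles at 4–7.5 minutes.

These conditions have limited validation, so check that a plasmid spike enlarges the early peak proportionally. Also disrupt an aliquot for ten minutes before staining, using a propanol level within 10–50% at which release plateaus.

Calibrate both aliquots against matrix-matched plasmid standards, correct for dilution, and record 100 × free concentration / total concentration. Area percentages would exaggerate free plasmid because enclosed DNA stains weakly.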